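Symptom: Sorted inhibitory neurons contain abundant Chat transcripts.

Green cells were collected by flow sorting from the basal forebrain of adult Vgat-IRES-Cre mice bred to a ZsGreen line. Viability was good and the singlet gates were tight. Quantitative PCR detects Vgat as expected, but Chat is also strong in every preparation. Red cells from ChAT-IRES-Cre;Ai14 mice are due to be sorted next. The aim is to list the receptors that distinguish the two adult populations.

A receptor list made now could credit GABAergic neurons with genes expressed by cholinergic cells. A reporter cross permanently marks any cell that ever made Cre, including during development. With Vgat-IRES-Cre, that can include from over half to nearly all basal forebrain cholinergic neurons. Tighter gates will not fix this, because those cells really are green. Virus given to adults reports only subsequent Cre activity and labels just a few percent of them.

1. Stain sections from the existing cross for ChAT to see whether green cells include cholinergic neurons.
2. Switch to Vgat-IRES-Cre mice without the reporter allele. Obtain a fluorophore-only, Cre-dependent AAV, such as serotype 10 hSyn-DIO-mCherry, at a few times 10^12 genome copies per ml.
3. Confirm atlas coordinates with a pilot, then inject about 30 nl on one side at around eight weeks of age. Include Cre-negative littermates and histology animals.
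4. Wait four weeks. The littermates should be essentially unlabeled. Otherwise, reduce the titer or replace the batch.
5. Confirm identity by Vgat in situ hybridization, and repeat the ChAT stain.
6. Sort again, allowing for a smaller yield because viral coverage is incomplete.
7. For follow-up patching, cut 250 µm coronal slices in cold NMDG solution, avoid the injection track, and fill cells with biocytin for identification. Label controls virally in any chemogenetic comparison.

The ChAT cross can probably stay. Such crosses are usually close to 100% cholinergic here, as good as virus at roughly 90% or more. Whichever you use, stain for ChAT and divide double-labeled cells by all reporter-positive cells in the area you dissect, aiming for at least 95%. Inspect each crossed mouse and reject any with obvious off-target label.

Results are mixed between labs, so let your own sections decide.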